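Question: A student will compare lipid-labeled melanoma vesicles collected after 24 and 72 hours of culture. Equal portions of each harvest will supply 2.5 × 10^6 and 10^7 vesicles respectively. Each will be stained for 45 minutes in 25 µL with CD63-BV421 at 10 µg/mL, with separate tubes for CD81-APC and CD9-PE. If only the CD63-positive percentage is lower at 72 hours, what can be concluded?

Model answer: The groups differ in how much material enters a small labeling reaction, as well as in the variable of interest. A percentage seems to correct for that, but does so only if labeling is equally efficient at both loads. A nominal excess of label is no assurance of this.

The later harvest puts four times as many vesicles into the same volume. In this system, CD63 staining in 25 µL improves when fewer vesicles are used, so the 72-hour sample is at a disadvantage. Its lower score could be mistaken for a change in what older cultures secrete. Unchanged CD81 and CD9 don't validate the CD63 stain, and no biological conclusion is yet justified.

CD63 needs its own test of volume and input. For unexplained reasons, 10^7 vesicles score roughly fourfold lower in 25 than in 100 µL, although the other two markers are unaffected, and twice the antibody may not help. The student should equalize vesicle numbers and restain in 100 µL at 10 µg/mL, with isotypes. The harvests should be compared only after checking that fewer vesicles, more volume and more antibody raise neither percentage.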